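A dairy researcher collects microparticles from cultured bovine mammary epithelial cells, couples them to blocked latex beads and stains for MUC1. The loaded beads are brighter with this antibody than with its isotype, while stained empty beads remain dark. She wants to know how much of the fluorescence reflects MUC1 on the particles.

Each bead's brightness sums autofluorescence (A), antibody on latex (L), antibody stuck nonspecifically to particles (N) and antibody bound to MUC1 (S).

Empty beads check A + L but miss N. An isotype has its own stickiness, so both controls can be exceeded when S is zero.

Equal amounts of identically processed particles from confirmed MUC1-negative cells, stained with the same antibody, approximate A + L + N. Therefore:

S ≈ test fluorescence − negative particle fluorescence.

She should report MUC1 only if this difference consistently exceeds the variation among independent negative preparations.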